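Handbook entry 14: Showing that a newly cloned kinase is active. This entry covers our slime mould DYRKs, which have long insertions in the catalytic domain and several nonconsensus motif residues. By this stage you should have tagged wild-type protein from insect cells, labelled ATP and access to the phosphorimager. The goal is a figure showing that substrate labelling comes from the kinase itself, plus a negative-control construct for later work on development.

1. Build several candidate controls at once. Make β3 lysine to alanine, activation-loop tyrosine to phenylalanine, a catalytic-aspartate mutant and changes at unusual loop residues. The lysine mutant alone is unsafe because divergent DYRKs can tolerate it, keeping around half their activity. How widely this holds is unknown.

2. Include changes that restore consensus residues, since these can also reduce activity.

3. Try generic substrates with wild type and run a time course, because reactions that plateau hide differences.

4. Assay equal amounts side by side with a mock purification, which reveals background. Use one unsaturated scan and enough repeats to distinguish half from full activity.

5. Plot 100 × (mutant − mock) / (wild type − mock) on one linear axis. Adopt a soluble, stable mutant near zero, checking a native substrate if available, as activity may vary with substrate.

6. In cells, record phenotype beside activity, protein level, and transgene and total RNA. Never choose by phenotype, since a half-active mutant may block development while a dead one does nothing.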